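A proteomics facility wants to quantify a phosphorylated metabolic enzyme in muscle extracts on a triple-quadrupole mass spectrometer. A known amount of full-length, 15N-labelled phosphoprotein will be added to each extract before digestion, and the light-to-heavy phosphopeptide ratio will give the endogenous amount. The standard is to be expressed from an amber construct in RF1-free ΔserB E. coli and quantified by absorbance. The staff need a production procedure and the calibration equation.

A quick calibration against total protein could overstate the muscle phosphoprotein as much as tenfold if the standard comes from conventional high-density labelling.

To see why, let a ribosome at the amber codon insert phosphoserine at rate p, accept a near-cognate tRNA at rate n, or terminate at rate t. In this simple model, the full-length share is (p + n)/(p + n + t). Removing RF1 brings t close to zero, so that share stays near one however far p falls. Yet the phosphorylated fraction, ignoring later hydrolysis, is f = p/(p + n), which can sink to about 0.1 in dense, cool cultures in minimal medium.

Absorbance counts the whole spike, S, but only fS supplies heavy phosphopeptide. For a light-to-heavy ratio R, the endogenous amount is therefore R × f × S. Production must raise f, and f must be measured directly.

1. Grow about ten fresh cotransformants overnight at 37°C, under modest selection, in buffered, non-inducing glucose medium to OD600 3–8.
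2. Make a hundredfold dilution straight into 15N complete medium, such as Celtone complete, and shake in baffled flasks at 37°C and 200 rpm. Do not concentrate the culture.
3. Induce with 1 mM IPTG at OD600 0.6–0.8 and hold at 37°C, approaching 25°C only for solubility. This step and the previous one matter most, and can bring f to around 0.8–0.9.
4. Resolve the purified standard next to unphosphorylated enzyme on Phos-tag, and take f as shifted intensity over summed intensity.
5. Confirm the site by mass spectrometry. Serine indicates dephosphorylation, whereas a residue such as glutamine indicates misreading.

The expected range is poorly established for other proteins, so first perform these steps unlabelled at 25, 30 and 37°C, with early and overnight harvests. Select on f, then yield. For a required mass M, purified yield per litre Y and subsequent recovery r, prepare M/(Y × f × r) litres.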